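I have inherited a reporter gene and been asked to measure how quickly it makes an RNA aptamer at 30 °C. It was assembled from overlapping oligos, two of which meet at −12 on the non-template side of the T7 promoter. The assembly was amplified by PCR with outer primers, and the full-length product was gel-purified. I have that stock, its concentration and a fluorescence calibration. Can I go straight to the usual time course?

The junction at −12 makes me pause. When annealed oligos are transcribed without ligation, a non-template nick there can roughly double an RNA-driven response time, while a template nick behaves nearly like an intact promoter. If that were my material and I wanted speed, I would move the break to the template strand.

My stock, however, is a PCR product. Amplification made continuous copies of both strands, so the old oligo boundary survives only in the design file. There is no promoter nick to move, and I have no reason to reorder anything or apply a correction.

I will go ahead with the ordinary assay. I will warm the DNA, buffer, nucleotides and excess dye to 30 °C, start replicate wells with polymerase, and read them frequently beside a no-DNA blank. After subtracting the blank, I will fit the early linear region and convert its slope with the calibration. I can report that as the rate from an intact promoter under these conditions.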